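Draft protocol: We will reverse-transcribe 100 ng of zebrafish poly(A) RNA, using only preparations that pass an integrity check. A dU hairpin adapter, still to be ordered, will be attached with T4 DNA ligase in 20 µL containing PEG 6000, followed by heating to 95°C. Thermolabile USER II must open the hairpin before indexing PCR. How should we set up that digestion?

Comments: Degraded RNA is the usual concern, but the integrity check covers it.

The digestion, however, inherits a used reaction mixture. Residues of one step can slow the following enzyme while clean controls look fine. Blood extracts washed with dichloromethane read low for oxidised glutathione, for example, probably because lingering solvent inhibits the assay enzyme.

Here the residue is the heated ligation, and the cost would be unopened cDNA missing from the library. USER II cleaves only about a tenth of ligated product there, for unknown reasons, despite cutting free adapter well in ligation buffer. Purifying first gives roughly 85% cleavage and sacrifices only about a tenth of the sample.

1. Order the dU in the stem, since loop positions cleave less well.
2. Bring the cooled ligation to 50 µL with water.
3. Purify on a silica column that retains short single strands, eluting in 16 µL water.
4. Add 2 µL of 10× CutSmart and 2 µL of USER II (1 U/µL).
5. Incubate for 15 minutes at 37°C, then column-purify again before PCR.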